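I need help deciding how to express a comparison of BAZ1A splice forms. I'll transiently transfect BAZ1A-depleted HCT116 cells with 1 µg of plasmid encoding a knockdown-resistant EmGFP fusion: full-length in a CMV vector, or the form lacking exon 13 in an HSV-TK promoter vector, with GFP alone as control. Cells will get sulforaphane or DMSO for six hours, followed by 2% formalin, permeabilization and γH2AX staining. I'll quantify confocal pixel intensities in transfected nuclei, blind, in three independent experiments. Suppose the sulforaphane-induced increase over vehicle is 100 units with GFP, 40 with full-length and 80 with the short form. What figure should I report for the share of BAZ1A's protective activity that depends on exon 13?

Let's put the arithmetic up first. Full-length BAZ1A reduces the induced signal from 100 to 40, giving 60 units of protection. The short form gives 20. We would be tempted to say that (60 − 20)/60, or 67%, depends on exon 13.

That calculation assumes comparable amounts of the two proteins, but we changed the promoter along with the exon. CMV is generally much stronger than HSV-TK, often by roughly tenfold or more, so 1 µg of each plasmid does not give equal expression. How much difference would matter? If protection were proportional to protein, just threefold less short form would explain the whole result with no role for exon 13. The likely promoter difference is at least that large. Protection could saturate at low expression, leaving a real isoform difference, but these three numbers cannot tell us that.

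Does scoring only transfected nuclei help? It removes untransfected cells, but a dim nucleus and a bright nucleus both count as positive. Vehicle subtraction and the GFP control don't equalise the dose either. Nor can we simply divide protection by mean GFP intensity, because the response need not be linear.

We therefore shouldn't report any share from this design. The weaker protection could well be mostly or entirely due to lower expression. We should put both forms in the same vector with the same promoter, confirm intact fusions by blot, and compare the induced γH2AX at matched nuclear EmGFP intensity, ideally near endogenous BAZ1A levels. Existing images could give a provisional comparison if their intensity ranges overlap under identical settings. At matched expression, we can report one minus the ratio of short-form protection to full-length protection. Until then, 60% and 20% reductions describe only these two constructs.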